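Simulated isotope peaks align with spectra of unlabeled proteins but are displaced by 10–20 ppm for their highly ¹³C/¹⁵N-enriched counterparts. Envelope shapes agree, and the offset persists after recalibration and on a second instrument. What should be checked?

Check how the simulation assigns masses to its peaks. Correct shapes with an offset on two instruments suggest that the abundances are right but the calculated masses are wrong.

- The likeliest cause is a simulator built for natural abundance. MATLAB's isotopicdist with only its abundances edited can be this far off near full enrichment, probably because its Fourier window and mass reference assume light protein. Use a direct centroid calculator such as emass, since a finer grid or fixed correction may not cure it.
- A fixed isotope spacing of about 1.00235 Da works at natural abundance, but puts a fully labeled protein roughly 20 ppm high. Use the abundance-weighted exact mass of each peak instead.
- Rounded constants can do the same. Entering ¹³C as 13.003 makes predictions about 15 ppm low. Use 13.00335484 for ¹³C and 15.00010890 for ¹⁵N.
- The code may give both labels the same increment. Carbon adds 1.003355 Da and nitrogen 0.997035 Da. Confusing them produces a larger error, which can look like 10–20 ppm if you match to the neighboring peak.

The quickest test is to simulate 100% enrichment and compare it with a hand calculation: the light monoisotopic mass plus each atom count times its increment. They should agree well within 1 ppm. A high prediction suggests spacing and a low one rounding, but either could come from a Fourier simulator.

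If those agree, repeat at your actual enrichment with an independent calculator such as emass or IsoSpecPy. Compare with raw m/z peaks, since deconvolution software often assumes natural abundance. Avoid tuning enrichment to remove the offset, because that mainly changes peak heights.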